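A yardstick made for one group predicts too much resemblance in another.

Anxiety researchers count the marbles that mice bury. Expectations drawn from nonlactating animals greatly overshoot for mothers tested with their pups, who bury so few that a calming drug has no room to show an effect.

Vector-delivered HIV antibodies often provoke rejection in macaques, suggesting that mouse-derived antibodies will also fail. Yet these can keep working for months. The HIV antibodies possibly mislead because they carry unusually many mutations.

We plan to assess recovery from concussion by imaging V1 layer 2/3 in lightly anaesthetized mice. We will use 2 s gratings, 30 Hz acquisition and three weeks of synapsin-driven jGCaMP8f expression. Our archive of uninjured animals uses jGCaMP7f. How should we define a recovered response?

The available reference again comes from another group, and would impose its own scale.

| Source | New case | Overestimate |
|---|---|---|
| Nonlactating mice | Mothers with pups | Burying |
| HIV antibodies | Mouse-derived antibody | Rejection |
| jGCaMP7f | jGCaMP8f | Healthy amplitude |

Recovered mice would therefore seem permanently injured.

Remember that jGCaMP8f yields about 0.4 times the jGCaMP7f peak here, despite greater single-spike sensitivity. Frames miss fast peaks, and build-up is probably weaker. Multiply the archive's benchmark by 0.4 for a provisional centre. Then define recovery using per-animal scores from sham-treated jGCaMP8f mice, recorded with the same stimulus and frame rate.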